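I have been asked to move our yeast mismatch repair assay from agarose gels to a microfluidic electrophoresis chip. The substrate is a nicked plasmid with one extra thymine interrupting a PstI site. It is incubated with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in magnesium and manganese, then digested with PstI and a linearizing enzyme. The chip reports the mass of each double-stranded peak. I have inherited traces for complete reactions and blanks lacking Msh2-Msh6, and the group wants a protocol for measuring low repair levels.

The chip will size the fragments well, but could they arise without repair? They could. PstI nicks the insertion-free strand of an unrepaired +T site. If Mlh1-Pms1 has cut the opposite strand within about five nucleotides of the mispair, the molecule usually falls apart and runs in the product peaks. Only a small fraction does this, but small fractions are what we want to measure.

The inherited blank cannot reveal it, because removing Msh2-Msh6 should also remove those incisions. Leaving out Mlh1-Pms1, PCNA or RFC has the same flaw. My blank has to keep nicking while being unable to synthesize DNA.

Here is what I will do.

1. I will treat a closed, supercoiled version of the substrate with PstI alone and look for nicked circles on agarose. Oligonucleotide heteroduplexes nicked beside the mispair will provide confirmation.
2. I will ask whether we can switch to a C-C mispair, which is much less susceptible, though not immune.
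3. If we keep +T, every condition gets a partner lacking only polymerase. All other proteins, DNA, nucleotides and both metals stay identical. This is the essential change.
4. After the double digest, I will calculate 100 × fragment mass / (fragment mass + full-length linear mass), subtract the partner's value, and report both raw numbers. The difference is approximate, since polymerase may truly repair some molecules counted in the blank.
5. Once, I will substitute endonuclease-dead Mlh1-Pms1, which should eliminate background caused by its nicks.

That leaves polymerase δ restoring the site by strand displacement. I must not subtract the old blank for this either, since Msh2-Msh6 can suppress displacement and its omission can exaggerate background. I will use Msh2-Msh6(F337A), which binds mispairs poorly but retains suppression. Mispair-dependent repair should vanish with it. More displacement in the omission tube than in the mutant tube would tell me that suppression operates here.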